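# The ITCN cell counter without a threshold setting overcounts spiral ganglion neurons

Two downloads of an image-analysis tool can share a name and still give very different counts from the same images. ITCN, an ImageJ cell-counting plug-in, is such a case. In confocal images of cleared guinea pig cochleae, the version from the ImageJ website, which shows no threshold setting, counts on average about 1.6 times as many spiral ganglion neurons as a person does, and runs high from base to apex. The version from the Center for Bio-Image Informatics at UC Santa Barbara, with its threshold set to 0.1, comes close to manual counts on average.

"Counted with ITCN" therefore does not identify a method. A difference in neuron number or density between datasets can come from the download alone and be mistaken for neuron loss or survival. The likely reason for the overcount is that the version without the setting runs at a threshold of 0.0, although the versions may also process images differently in other ways.

Use the Santa Barbara version, which you can recognise by its threshold field, and set it to 0.1. With a 10× objective, a workable choice is to count cells larger than 17 µm in diameter and at least 8.5 pixels apart, though pixel values depend on your image scale. The agreement with manual counts holds for the whole-cochlea average, while individual regions can run high or low. Report the version and threshold, and establish both before comparing your numbers with anyone else's. Existing counts made with this version at 0.1 need no conversion.

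This behaviour is known for one imaging setup, using fixed, autofluorescent tissue with no neuron-specific stain. Neither the size of the overcount nor the accuracy of 0.1 is established for other stains, species, optics or software releases. If your setup differs, or you want to salvage old counts, compare your ITCN counts with blind manual counts of the same areas in a subset spanning animals and cochlear turns. An automated-to-manual ratio consistently well above 1 means your counts are inflated.

If counts from the version without the setting are inflated and you cannot redo them all, the first thing to try is multiplying the whole-cochlea mean by about 0.63 to approximate the result at 0.1. Treat this as a rough estimate whose transfer to other datasets isn't established. Do not use it to compare turns, because the factor varies between about 0.5 and 0.7 from turn to turn.

By default, count with the Santa Barbara version at 0.1. Expect counts from the version without the setting to be too high, and recount those images wherever you still have them.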